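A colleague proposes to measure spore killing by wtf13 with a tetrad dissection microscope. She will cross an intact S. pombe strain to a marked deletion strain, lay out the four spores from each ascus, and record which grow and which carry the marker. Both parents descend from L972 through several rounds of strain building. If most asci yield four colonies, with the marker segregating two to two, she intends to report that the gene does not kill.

The dissection is sound, but the proposed conclusion depends on parental genotypes that she hasn't examined. Routine strain building has left some supposedly isogenic stocks with wtf18-2, an antidote-only allele that protects spores from wtf13. If both parents carry it, every spore inherits protection, and a working driver yields just the tetrads she would take as evidence against killing. Its share of survivors sinks from nearly nine tenths to about half. If only the driver parent carries it, she should expect about three quarters and would underestimate the killing. Dissecting more asci would correct neither error.

I recommend adding one stage before mating. She should prepare DNA from the two cultures that will actually be crossed and use unique flanking primers to amplify the wtf13 locus and its closest antidote-only paralogs, wtf18 among them. She should Sanger-sequence each gene end to end and align it with the reference and wtf13, paying most attention to repeat counts and driver-like sequence in the last exon.

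With reference alleles in both parents, she can dissect as proposed. Otherwise, she should delete wtf18-2 wherever it occurs, which restores drive, and dissect that cross.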